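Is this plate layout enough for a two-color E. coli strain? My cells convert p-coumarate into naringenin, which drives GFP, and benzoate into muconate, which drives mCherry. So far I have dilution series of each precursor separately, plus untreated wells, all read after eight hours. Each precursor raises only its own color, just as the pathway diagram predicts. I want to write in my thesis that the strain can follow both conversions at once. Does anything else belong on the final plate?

Best answer: You need wells containing both precursors. A compound that does nothing alone may still alter uptake, enzyme regulation or physiology, and so change the response to the other feed.

This happens in Corynebacterium glutamicum ΔcatB. Quinate cannot become muconate there, yet just 0.1 mM can strengthen the muconate sensor's response to benzoate. The effect depends on QsuB, which channels quinate carbon toward protocatechuate. That evidence covers one pair in one host, so your E. coli could show enhancement, suppression or nothing.

Pick unsaturated doses that permit normal growth. Run untreated, A alone, B alone and A plus B from several independent colonies, and read both colors, preferably by cytometry. For each color, let A be its own precursor and calculate E = (F_AB − F_B)/(F_A − F_none) from mean fluorescence. Your claim needs both ratios to be close to 1, judged against replicate error.

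If either departs, dilute B, retest with only the affected sensor, and look for an enzyme linking the pathways. Delete it, repeat the four treatments and recalibrate both colors. Confirm any production claims by HPLC.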